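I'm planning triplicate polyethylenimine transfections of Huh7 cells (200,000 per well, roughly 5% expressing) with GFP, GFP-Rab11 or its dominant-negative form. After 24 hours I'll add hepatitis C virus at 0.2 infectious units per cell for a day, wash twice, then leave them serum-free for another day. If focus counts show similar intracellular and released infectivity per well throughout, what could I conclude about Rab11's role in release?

You could conclude almost nothing about Rab11, because you'd expect that result even if it were essential for release.

I'm thinking about which cells make the virus. Only about 5% express your construct, while the virus can infect the whole well. Using the starting cell number, roughly 36,000 cells get infected, and only about 1,800 of those also express the construct. The other 95% release virus normally. Even a complete block in every expressing cell would therefore lower released infectivity by only about 5%, well within the usual scatter of triplicate focus counts. Any intracellular build-up would be heavily diluted too.

You need most of the virus-producing cells to carry the construct. I'd use lentiviral delivery, ideally inducible, or sort GFP-positive cells and replate equal numbers before infection. Check that viability and infection rates are comparable, then measure released relative to intracellular infectivity. A lower ratio with dominant-negative Rab11 would then support a role in release.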